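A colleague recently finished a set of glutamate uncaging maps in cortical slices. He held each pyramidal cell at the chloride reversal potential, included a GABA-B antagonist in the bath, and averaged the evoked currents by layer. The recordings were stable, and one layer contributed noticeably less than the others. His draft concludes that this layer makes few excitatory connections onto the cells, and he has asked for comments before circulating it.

Most people would start as he did, trusting the holding potential and the antagonist to take inhibition out of the measurement. Neither protects the presynaptic cells. Uncaging also triggers parvalbumin (PV) interneurons, whose quick GABA-A inhibition appears to cancel excitatory spikes before they occur. His weak layer may simply be the most suppressed. Adding a GABA-A blocker would bring on epileptiform activity.

He should repeat the mapping in PV-Cre mice expressing Cre-dependent halorhodopsin throughout the scanned region. Each cell needs one ordinary map and one with 593 nm illumination running from 7 ms before to 60 ms after every flash. Cell-attached recordings should show that this light eliminates evoked PV firing.

For both maps, he should total EPSC amplitudes beginning at 3–25 ms and subtract spontaneous rate × mean amplitude × 22 ms. Event rates staying high well past 10 ms would suggest polysynaptic contamination.

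His conclusion should rest on the silenced map, although it still gives only a minimum. Support for this bias is limited, so his own silenced-to-control ratios must show how much each layer was underestimated.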